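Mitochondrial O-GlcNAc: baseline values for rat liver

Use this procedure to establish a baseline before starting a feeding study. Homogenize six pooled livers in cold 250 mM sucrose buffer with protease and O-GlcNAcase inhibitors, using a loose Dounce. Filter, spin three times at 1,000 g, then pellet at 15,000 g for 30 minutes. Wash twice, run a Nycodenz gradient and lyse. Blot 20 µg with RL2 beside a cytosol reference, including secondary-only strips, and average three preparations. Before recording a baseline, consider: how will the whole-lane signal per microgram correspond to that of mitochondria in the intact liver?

Sucrose fractionation was worked out largely on rat liver, so your tissue has what the method relies on: soft cells that break gently, abundant mitochondria and nuclei that sediment early. RL2 is more demanding, because it was raised against nuclear pore glycoproteins and mitochondria carry comparatively little O-GlcNAc.

That makes carryover worth sizing. If cytosol is roughly ten times richer per microgram, 1% contamination would add about a tenth to your signal, and two washes plus a gradient should leave less than that. Nuclear envelope is richer still, but loose Dounce homogenization and three clearing spins should remove nearly all of it. Substantial inflation would require appreciable nuclear breakage, with the fragments then banding alongside mitochondria.

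Sugar could also be lost during isolation, but cold buffer and the O-GlcNAcase inhibitor should keep that small, provided the inhibitor is present through lysis.

I would expect the signal per microgram to be a reasonable relative measure of mitochondria in the intact liver, and much weaker than cytosol. It reports RL2-reactive protein that stays with the organelle, so it is not an absolute occupancy. Record the baseline, documenting purity with tubulin and Nup62 and specificity with a free-GlcNAc competition strip.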